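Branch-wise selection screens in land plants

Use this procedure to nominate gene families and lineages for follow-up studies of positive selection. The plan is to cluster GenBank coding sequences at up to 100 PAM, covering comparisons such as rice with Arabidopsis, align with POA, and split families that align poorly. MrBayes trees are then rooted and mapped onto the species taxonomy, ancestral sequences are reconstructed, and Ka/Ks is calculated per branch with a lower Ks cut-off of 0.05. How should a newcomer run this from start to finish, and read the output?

Let's start with what deep comparisons do to the denominator. Between rice and Arabidopsis, synonymous sites are largely saturated, so we could underestimate Ks and inflate Ka/Ks. Would that manufacture hits? Saturated Ks still usually reads around 1 or higher, whereas even 100 PAM corresponds to a Ka of very roughly 0.5, and our trees divide that distance among branches. A ratio of 0.1 might become 0.3, but it will rarely cross 1.

Misalignment can create apparent replacements more directly, but splitting poor families and inspecting hits keeps that manageable. Tiny denominators on short branches are handled by the 0.05 cut-off.

So we can run the plan as written. We collect complete coding sequences, remove redundant entries, cluster, align the proteins with POA, split poor families and thread the codons back on. We run MrBayes to convergence, root against the species taxonomy, label duplications and speciations, reconstruct ancestors and tabulate Ka, Ks and substitution counts per branch. After applying the cut-off, we rank branches above 1, favouring those with good tree support and many changes. We should expect most branches well below 1 and a small minority above it, which are our candidates for codon-model tests. Low ratios, especially on long branches, don't exclude selection at a few sites.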